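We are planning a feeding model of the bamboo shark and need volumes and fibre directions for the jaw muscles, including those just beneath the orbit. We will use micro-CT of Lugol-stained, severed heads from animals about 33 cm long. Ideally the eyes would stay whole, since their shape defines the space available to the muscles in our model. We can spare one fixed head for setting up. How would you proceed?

Most people would stain the heads whole and watch for streaks around the teeth and mineralised jaws. That overlooks the lenses, which become heavily stained and can generate artefacts themselves. Streaks crossing a muscle could obscure its border or be mistaken for fibres.

The case against the lenses amounts to anecdote from goldfish and bamboo sharks, and any effect might be too local to reach your muscles. If the eyes were unimportant, I would simply remove the lenses before staining. Since you want them, let the spare decide.

1. Make up 1% iodine and 2% potassium iodide (both w/v) in water. Stir the intact spare in 300 mL at room temperature for 10 days, with fresh solution every second day.
2. Scan at each change. That schedule is a starting point meant for brains, so judge progress by whether your muscles have crisp borders and reasonably uniform staining.
3. Once they do, scan with the settings you intend to use throughout. Record the voltage, filter, exposure and reconstruction settings.
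4. Make a small opening at the rim of each cornea. Cut the suspensory ligament and lens muscle, then lift the lens free without disturbing the eye cup.
5. Remount the head in the same position and rescan straight away with identical settings. A delay or an adjustment would give the images another reason to differ.
6. Align the scans and compare each muscle, starting beneath the orbit. Look for streaks and bright or dark patches that are present only with the lenses in.

If the muscles are unchanged, stain the remaining heads with their eyes whole. If streaks or distortions clear, take eye shape from the spare's first scan and remove the lenses from the other heads before staining, checking their orbital slices before you trace fibres.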